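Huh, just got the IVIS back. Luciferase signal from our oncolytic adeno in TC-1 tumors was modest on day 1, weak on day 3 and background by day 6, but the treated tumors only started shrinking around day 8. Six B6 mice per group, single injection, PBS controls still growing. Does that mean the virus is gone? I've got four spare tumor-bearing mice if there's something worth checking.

Probably, at least as an active infection. Human Ad5 replicates poorly in mouse tumors, so fading over a week is expected, although IVIS can miss a few infected cells or silenced genomes. Shrinkage from day 8 fits a T cell response started by the virus, but timing alone doesn't prove it.

I'd do the following, in order:

1. Bleed your treated and PBS mice around days 10 to 14 and stain for CD8 and the H-2Db E7 (49 to 57) tetramer. This looks for tumor-specific cells without costing any animals. An interferon gamma ELISpot with E7 and adenoviral peptides is a good alternative.
2. Inject three spares with virus and one with PBS, then harvest around day 8 to 10. Split each tumor for viral genome qPCR, E1A RT-qPCR and CD8/tetramer flow. DNA without transcripts suggests leftover genomes, while E1A RNA means expression persists below IVIS detection. Include a no-RT control, and treat these numbers as a pilot.
3. In the next cohort, test causation with 200 µg of anti-CD8 or isotype intraperitoneally, starting the day before virus and continuing twice weekly. Add a nonreplicating virus arm to see whether replication matters.

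Keep measuring the current mice without redosing. If any clear their tumors, rechallenge the opposite flank about a month later alongside naive controls to test for memory.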